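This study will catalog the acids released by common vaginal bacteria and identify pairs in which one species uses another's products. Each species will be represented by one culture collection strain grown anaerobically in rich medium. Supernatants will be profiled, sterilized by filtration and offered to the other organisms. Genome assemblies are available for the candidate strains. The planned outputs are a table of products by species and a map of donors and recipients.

A table built straight from type strains would wrongly list Gardnerella vaginalis as making no formate, and the map would miss its link to a formate-consuming anaerobe. Its type strain, ATCC 14018, bears a premature stop codon in pyruvate formate-lyase and lacks detectable secretion, whereas UPII 315-A and other Gardnerella are producers.

Strain eligibility will therefore be settled first. For every target acid, we will identify the required genes, compare them across the species and screen each candidate for interrupted reading frames. We will confirm net secretion in triplicate at about 48 hours, subtracting uninoculated medium. Type status will separate only candidates that pass equally. UPII 315-A is our provisional G. vaginalis donor.

Recipients will include organisms encoding formate dehydrogenase. Consumption will equal the mock-inoculated concentration minus the inoculated concentration, with pH recorded and five days allowed for slow growers. Where a donor supplied no formate, that exchange will be scored as untested.

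Existing evidence covers few isolates, so species-wide claims about yields will require additional strains.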